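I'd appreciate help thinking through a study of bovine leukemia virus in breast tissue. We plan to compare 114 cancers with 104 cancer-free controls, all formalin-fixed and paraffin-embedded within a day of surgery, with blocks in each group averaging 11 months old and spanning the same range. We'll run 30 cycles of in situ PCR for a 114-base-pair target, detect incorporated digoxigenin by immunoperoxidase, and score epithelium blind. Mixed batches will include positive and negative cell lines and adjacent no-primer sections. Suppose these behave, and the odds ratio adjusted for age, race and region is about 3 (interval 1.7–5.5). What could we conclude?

You could conclude that bovine leukemia virus DNA, as detected by this assay in mammary epithelium, is associated with breast cancer in your sample. The odds of detection are about three times as high in cancers after adjustment for age, race and region. The interval excludes no association and is compatible with anything from a moderate to a fairly strong one.

With archived tissue, I would consider whether storage could produce the difference, because DNA in paraffin blocks slowly deteriorates and becomes harder to amplify. That would require one group's blocks to be appreciably older than the other's. Yours share the same 11-month average and the same range, and all were processed within a day of surgery. A 114-base-pair target is also short enough to amplify well from blocks of that age. Any small, shared loss of sensitivity would tend to weaken the association, so storage does not explain your result.

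The controls support the reading. The cell lines show that the reaction distinguishes infected from uninfected cells, and clean no-primer sections argue against label incorporation at damaged DNA or background peroxidase staining. Mixed batches and blind scoring guard against run effects and reader expectations.

Because tissue is sampled once cancer is present, the design cannot establish that infection came first or caused it. Report it as a case-control association, with an adjusted odds ratio of about 3 (1.7–5.5).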